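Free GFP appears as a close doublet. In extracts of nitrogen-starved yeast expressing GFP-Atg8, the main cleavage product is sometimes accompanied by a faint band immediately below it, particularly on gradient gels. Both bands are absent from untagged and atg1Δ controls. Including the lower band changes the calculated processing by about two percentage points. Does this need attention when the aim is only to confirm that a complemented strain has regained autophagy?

No, two percentage points won't affect whether the strain has regained autophagy. Both bands depend on the tag and on Atg1, so the lower one is most likely free GFP trimmed slightly further by vacuolar proteases, which gradient gels resolve better.

Draw one box around both bands in every lane, divide that signal by the sum of free GFP and full-length GFP-Atg8 on an unsaturated exposure, and mention in the legend that the doublet was quantified together. If the complemented strain shows clear processing, comparable to wild type and well above the uncomplemented mutant, you have your confirmation and can move on.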